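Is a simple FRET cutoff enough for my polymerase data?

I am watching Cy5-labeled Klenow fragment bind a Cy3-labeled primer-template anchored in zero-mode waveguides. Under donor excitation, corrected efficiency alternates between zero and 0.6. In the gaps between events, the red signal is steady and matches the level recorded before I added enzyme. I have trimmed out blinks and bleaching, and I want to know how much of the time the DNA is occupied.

Best answer: Yes, it is. You would need more if labeled enzyme adsorbed to the wells were adding a drifting acceptor signal. That raises efficiency with no donor drop and gets counted as binding. Your red signal returns to its steady, enzyme-free level between events, which shows that this is not happening.

Compute efficiency as acceptor divided by the sum of acceptor and donor, and put the cutoff at 0.3, halfway between your states. The share of retained frames above that line is the occupancy you want.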